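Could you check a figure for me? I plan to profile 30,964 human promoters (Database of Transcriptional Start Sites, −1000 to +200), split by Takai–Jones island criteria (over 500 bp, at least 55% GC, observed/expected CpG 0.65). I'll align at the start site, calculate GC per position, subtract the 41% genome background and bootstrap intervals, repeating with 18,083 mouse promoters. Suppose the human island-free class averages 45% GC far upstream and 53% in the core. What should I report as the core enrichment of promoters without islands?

Report 12 percentage points of GC above the genome background, since 53 minus 41 is 12, and give its bootstrap interval. The far-upstream region is already 4 points above background, so the core stands 8 points above its own upstream level. I'd give that figure too, but 12 is what your planned subtraction measures.

I did wonder about the strict cutoff, because a short or weak CpG-rich patch will fail Takai–Jones and stay in your island-free class. Some of the core GC may well come from such patches, and a looser definition would probably lower the average. That would matter if you were claiming that the enrichment is independent of CpG-rich sequence. Here you're describing a class defined by stated, standard criteria, and those promoters really do average 53% in the core. Nothing in the cutoff dictates a peak at the start site, either.

I'd write, "In human promoters lacking a Takai–Jones CpG island, core GC content averaged 53%, 12 percentage points above the genome background and 8 above the far-upstream level."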